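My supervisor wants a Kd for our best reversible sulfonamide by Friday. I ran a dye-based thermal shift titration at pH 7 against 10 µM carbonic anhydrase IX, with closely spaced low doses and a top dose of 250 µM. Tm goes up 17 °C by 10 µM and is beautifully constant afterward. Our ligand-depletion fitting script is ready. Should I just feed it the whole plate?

No, that would make binding look too weak. The model expects Tm to keep climbing, whereas yours halts at 1:1, possibly from slow dissociation. Confirm the active protein concentration, then make the curve pass through just the zero-dose and first saturated points.

Evidence for this shortcut is thin, so rerun at pH 5 to loosen binding, updating the unfolding parameters. Convert both results using the sulfonamide's pKa (pKs) and that of zinc-bound water (pKz):

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Present your estimate as supported only if they match within about twofold.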